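A hasty reader would call a plasmid built for T7 polymerase silent in bacteria lacking that enzyme. In fact, a high-copy plasmid can make more of a scarce protein than the cell normally does, possibly using the host's polymerase.

Likewise, the protein carrier TRC40 looks disabled once negative charges are put into its greasy binding groove. It drops ordinary cargo, but keeps certain Golgi proteins, perhaps by electrical attraction. The mechanisms differ, but both supposed zeros are still active.

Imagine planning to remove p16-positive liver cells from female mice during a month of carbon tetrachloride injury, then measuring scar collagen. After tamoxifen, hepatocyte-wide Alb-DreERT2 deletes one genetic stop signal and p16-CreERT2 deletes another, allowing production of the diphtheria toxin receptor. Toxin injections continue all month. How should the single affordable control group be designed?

Here too something is presumed inactive, and any remainder could be multiplied by numbers. Hepatocytes with one stop left resemble the plasmid copies, being nominally silent and very numerous. They probably make traces of receptor, since prolonged toxin can scar these livers without the p16 driver. Against controls lacking Dre, that scarring would conceal part of any benefit.

A blot reveals the plasmid's output, but very little receptor can kill a cell, so even an invisible fluorescent reporter is no reassurance. Use littermates with Alb-DreERT2 and the receptor allele, omitting p16-CreERT2. Match the injury schedule and give both tamoxifen and toxin, because withholding either hides the background damage.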